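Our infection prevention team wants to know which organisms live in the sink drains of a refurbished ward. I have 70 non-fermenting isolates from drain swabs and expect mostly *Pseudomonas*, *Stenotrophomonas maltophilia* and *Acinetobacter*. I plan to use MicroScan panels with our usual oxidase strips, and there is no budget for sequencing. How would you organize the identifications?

Start by checking the strips on *S. maltophilia* itself. This species can be oxidase negative with one product and positive with another. MicroScan builds that entry into the biotype, so a drain isolate could receive another non-fermenter's name from a flawless panel. Without sequencing, you might never notice.

Borrow ten or more confirmed isolates and get a different manufacturer's oxidase product. Test both products on these, plus *Pseudomonas aeruginosa* and *Escherichia coli*. Those two controls alone are too clear-cut to reveal borderline behavior. Sample the same overnight blood agar growth, and follow each product's reading time.

Adopt the product that leaves *S. maltophilia* negative while detecting the positive control, and agree now that it settles conflicts. If your strips give unexpected positives but you must use them, confirm every positive with the better product. Log both readings and, where the entry changes, recalculate from the original wells. Accept positives on both, since some strains truly are positive.

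Support for this precaution is limited and concerns only *S. maltophilia*, so note your own disagreement rate.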